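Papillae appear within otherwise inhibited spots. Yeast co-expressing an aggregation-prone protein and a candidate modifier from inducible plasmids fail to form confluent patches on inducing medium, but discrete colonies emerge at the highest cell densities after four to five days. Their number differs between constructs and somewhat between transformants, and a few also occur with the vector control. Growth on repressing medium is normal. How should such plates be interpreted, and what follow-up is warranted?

Papillae are a selected minority, so count them against vector before calling them either escapers or suppression. Colonies on the vector control show the background escape rate, and variation between transformants is expected because escapers arise at different times in the preculture. Even spots further down the dilution series are the clearest sign of rescue. A reproducible excess of papillae with one construct, however, may mean that it promotes escape or is a suppressor that acts too slowly to save most cells.

The main causes are these:

- Cells may have lost expression of the toxic protein through plasmid rearrangement, reduced copy number, repeat contraction or an induction defect. Fresh transformants, selection for both plasmids and an integrated toxic construct reduce this.
- If toxicity depends on a prion, as polyglutamine toxicity usually does on [RNQ+], prion loss becomes the first suspect. Chaperone modifiers in particular can suppress toxicity by curing it, so start from a verified stock and recheck after expression.
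- The modifier may need more time, since strongly induced polyglutamine aggregates within hours. For polyglutamine in [RNQ+] cells with both genes under GAL control, preculture overnight in selective 2% galactose, equalise densities and spot. Even growth while identically treated vector stays inhibited supports suppression, probably through gradual loss of prion seeds. Confirm as below, because preinduction can also enrich escapers.
- The modifier may protect only at an unusual dose, reached by a few cells with a 2-micron plasmid. Try a centromeric or integrated version with different promoter strengths.

Pick six to eight papillae per construct, including vector, purify them on repressing medium and respot. Check expression and size of the toxic protein by western, and prion status by Rnq1-GFP where relevant. Then remove the modifier plasmid and retest. Resistance that persists is a heritable change in the host or toxic construct, which includes prion loss caused by the modifier. If resistance leaves with the plasmid, recover it and transform the fresh parent, where uniform rescue on direct spotting suggests an altered plasmid worth sequencing and renewed papillation suggests slow action, a dosage effect or a required second event.

To compare frequencies, spread about 100,000 and a million cells from at least six independent uninduced cultures on inducing plates, with viable counts on repressing medium, and compare medians to limit the effect of jackpots.

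For routine scoring, photograph on days two to three and include a known suppressor. Repeat with weaker induction, and preinduction where it applies, before calling a candidate negative, since severe toxicity can hide modest rescue.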